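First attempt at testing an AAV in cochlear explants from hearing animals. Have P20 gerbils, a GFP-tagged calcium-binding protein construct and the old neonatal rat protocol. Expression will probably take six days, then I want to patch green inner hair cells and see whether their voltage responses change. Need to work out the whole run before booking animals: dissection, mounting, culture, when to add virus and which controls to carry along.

Your plan is feasible: apical inner hair cells from P20 gerbils stay recordable for about eight days. But in ordinary medium they lose fast BK current by about day five and regain an immature inward rectifier, changing the voltage responses you want to measure. Low calcium helps preserve BK by keeping transducer channels open.

1. Dissect the apical turn in cold, sterile solution, sparing the bundles, and mount on collagen-coated coverslips.
2. Culture at 37°C in 100 to 150 µl DMEM/F12 with 10 mM HEPES, 2% serum and ampicillin. Buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking for your medium. Feed every two days. Avoid streptomycin, which damages hair cells.
3. Add about 10¹⁰ genomes the next morning for 24 hours. Anc80L65 and AAV9-PHP.B work well in mouse inner hair cells but need checking in gerbils.
4. On day seven, remove the tectorial membrane and record in normal calcium. Use perforated patch so your protein doesn't wash out, keeping temperature and cochlear position constant.
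5. Compare with acute tissue and day-matched uninfected, GFP-only and ideally non-binding mutant cultures, starting with about six animals per group.

Protection may be partial, so first pilot GFP-only virus in three or four gerbils. Check expression and BK, measured near -25 mV about 1 ms after stepping from -84 mV. Resting potential won't reveal regression.

If either is poor, arrange surgical approval and training. Inject 1 to 2 µl of around 10¹³ genomes/ml through the round window over ten minutes, then seal it. Check ABRs and expression at six and fourteen days, and patch acute tissue under nylon threads within two hours. Virus can reach the opposite ear, making it an imperfect control.

P3 to P5 explants on Cell-Tak, in DMEM/F12 with N2 and ampicillin at 5% CO₂, can also test expression, though not mature physiology.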